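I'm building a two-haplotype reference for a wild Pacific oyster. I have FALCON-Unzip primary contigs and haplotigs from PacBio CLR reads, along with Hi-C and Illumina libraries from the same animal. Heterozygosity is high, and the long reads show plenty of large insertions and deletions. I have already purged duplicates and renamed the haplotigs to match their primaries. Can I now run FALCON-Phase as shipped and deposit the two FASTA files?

**Best answer:** First check how much sequence survives mincing. By default, FALCON-Phase keeps only the part of a haplotig that aligns to its primary. An end carrying an insertion unique to that haplotype may not align, so it silently disappears. In an animal like yours, this could cost tens of megabases. Chaining won't help, since it stops at the outermost match.

Subtract the total minced length from the combined length of primaries and haplotigs, accounting for unplaced haplotigs separately. If little is gone, carry on. Otherwise, edit the script that turns alignment coordinates into placements so that every placed haplotig starts at 0 and ends at its full length. Let the alignment still set its location on the primary. Redo placement and mincing, then map Hi-C and phase.

Run Merqury with your Illumina reads on the input and on both phases together. Missing k-mers at half the homozygous depth should barely increase. This demonstrates retention, though it doesn't prove correct positioning.

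Deposit unzip-style output too, and use it for haplotype comparisons. Pseudohaplotypes fill haplotig gaps with primary sequence, which looks homozygous.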